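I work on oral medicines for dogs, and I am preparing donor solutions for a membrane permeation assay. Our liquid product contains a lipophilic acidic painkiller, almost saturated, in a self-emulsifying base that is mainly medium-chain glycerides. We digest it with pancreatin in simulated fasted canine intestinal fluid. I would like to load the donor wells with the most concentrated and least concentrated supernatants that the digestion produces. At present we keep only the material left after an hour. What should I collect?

Collect one donor sample immediately before adding pancreatin and the other about 5 minutes into digestion, stopping lipase straight away. The undigested emulsion can give the richest supernatant because its tiny droplets do not spin out. Early digestion can give the poorest, as drug passes into dense oil and precipitate. Some returns later, so your one-hour material may represent neither extreme.

This pattern has been established only narrowly, so check it in your canine medium. Measure a trial digestion before enzyme addition and at 5, 10, 15, 30 and 60 minutes, then move the low collection to wherever the minimum falls.

Spin both donor samples the same way, for instance at 9,800 g for 15 minutes at 37 °C, and leave behind the oil lying over the pellet. Assay unspun portions as well. After allowing for dilution, 100 × aqueous / total should be near 100 for the first donor and much lower for the second.

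The richer donor will not necessarily give greater flux, because much of its drug is held in droplets and micelles.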